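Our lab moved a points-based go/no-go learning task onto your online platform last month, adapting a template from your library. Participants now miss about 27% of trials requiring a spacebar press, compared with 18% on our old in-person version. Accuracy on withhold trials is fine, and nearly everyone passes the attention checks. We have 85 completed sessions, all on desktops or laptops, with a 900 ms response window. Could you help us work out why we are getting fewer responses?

The likeliest cause is that the 900 ms window is cutting off responses that would have counted in person. Home keyboards and browsers add delay, typically tens of milliseconds, and unsupervised participants often respond more slowly. Good withhold accuracy doesn't exclude a technical problem, because a late or lost press is scored as correct on those trials.

The quickest check is to plot go reaction times for both versions, then split the misses by participant, browser, cue and trial number. These are the patterns to look for:

1. If the online distribution is still substantial at 900 ms and ends abruptly, presses are arriving too late. Check that the timer starts when the stimulus appears, images are preloaded, and the keyboard stays active for the whole window, even after the image disappears. If those are right, try 1,100 to 1,200 ms.

2. If responses finish well before the deadline and misses concentrate on particular cues or early trials, participants are probably choosing not to press. Compare the template's instructions, feedback probabilities, point values and bonus with your original, since a leftover default could favour withholding. Restore any differences, and add practice and a short comprehension quiz.

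3. If misses come in runs across all cues, or cluster in a few sessions or one browser, presses are probably being lost. The task may lose keyboard focus, or the spacebar may scroll the page. Use fullscreen, start each block with a click, and disable the spacebar's default action.

Before recruiting more, run the task yourself, pressing early, midway and late in the window, and confirm that each press is logged. Then pilot 15 to 20 people, recording focus changes and all presses out to 1,500 ms, which separates early, late and absent responses. If the cause is still unclear, run the online version in your lab to distinguish software from sample and setting.

Keep the 85 sessions, but include version in any pooled analysis.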